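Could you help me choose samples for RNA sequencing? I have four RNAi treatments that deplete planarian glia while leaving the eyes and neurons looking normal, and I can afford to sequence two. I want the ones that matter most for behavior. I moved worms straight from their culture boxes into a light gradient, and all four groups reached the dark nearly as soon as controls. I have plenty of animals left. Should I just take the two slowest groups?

Hold off, because rested worms can hide a defect that appears after sustained activity. Record a five-minute baseline, then shake every group, including controls, for 20 minutes at 50 to 100 rpm, with an LED lamp 25 to 30 centimeters above. Avoid warming and retest immediately. Scoring darker positions higher, subtract the controls' before-to-after change from each treatment's change, and favor the two most clearly negative treatments. Include worms that never arrive. Evidence for this challenge is limited, so first check that spare controls tolerate it, and repeat your ranking before sequencing.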